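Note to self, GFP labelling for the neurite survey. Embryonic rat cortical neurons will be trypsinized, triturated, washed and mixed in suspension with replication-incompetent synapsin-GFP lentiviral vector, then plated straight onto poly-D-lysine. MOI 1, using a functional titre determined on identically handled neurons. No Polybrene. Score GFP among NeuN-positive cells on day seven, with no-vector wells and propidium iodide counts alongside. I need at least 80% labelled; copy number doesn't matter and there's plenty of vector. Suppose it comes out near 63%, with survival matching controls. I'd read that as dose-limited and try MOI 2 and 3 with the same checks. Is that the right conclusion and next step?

At an average of one functional particle per cell, random encounters leave a fraction of e to the minus one, about 37%, with none. A result near 63% is therefore just what MOI 1 predicts. Reaching 80% requires an MOI of about 1.6, while 2 and 3 predict roughly 86% and 95%.

Could something other than dose produce the same figure? Trypsin can strip surface proteins used for entry, and omitting Polybrene can reduce efficiency. However, the titre was measured on identically handled neurons, so those losses are already included in what counts as one infectious unit. They would matter much more had the titre come from a cell line.

Might a third of the neurons be resistant, or simply not expressing yet? A single dose cannot strictly exclude a ceiling, but there is no shortfall from the prediction to suggest one. Seven days is ordinarily enough for detectable synapsin-driven GFP, and scoring among NeuN-positive cells keeps glia out of the denominator. The proposed higher doses would reveal a plateau anyway, so a separate experiment adds nothing.

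What about a distorted count? The no-vector wells set the autofluorescence background, and survival matching controls argues against substantial selective death of transduced cells. Toxicity could emerge with two or three times as much vector, but repeating the propidium iodide counts addresses that directly.

The remaining cost of raising the dose is that more neurons will carry several copies and brightness will vary. Copy number is irrelevant to this survey, and vector is plentiful. Trying both doses is useful because MOI 2 clears the target only modestly, whereas MOI 3 leaves room for ordinary titre error.

Dose limitation is the right reading. Go ahead with MOI 2 and 3 as planned, and use the lower one that comfortably exceeds 80% with survival intact.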